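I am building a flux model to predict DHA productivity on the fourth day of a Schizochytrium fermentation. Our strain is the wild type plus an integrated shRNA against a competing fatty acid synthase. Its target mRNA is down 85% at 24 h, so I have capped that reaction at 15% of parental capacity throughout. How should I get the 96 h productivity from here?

Change the cap before solving. Silencing wanes within a Schizochytrium culture, possibly because there is no RNA-dependent RNA polymerase to reinforce it, so a fixed cap could exaggerate diversion towards DHA. Provisionally use K(96) ≈ K(24) − 0.20, where K is fractional knockdown. Assuming capacity follows mRNA, let the cap rise from 15% at 24 h to 35% at 96 h. The size of this recovery is uncertain, so rerun with final caps from 20% to 50%. If your conclusion changes, measure the transcript against the parent at 96 h before quoting productivity.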